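When an output needs only part of a system's capacity, much of that capacity can disappear before the output changes. I have been reading about a possible example in hearing.

The inner ear gives off faint sounds that are used to assess its outer hair cells. In old mice that hear well, these sounds can stay almost youthful despite extensive cell loss. Nobody is sure why: perhaps the survivors are enough, or distant cells contribute. To learn how many remain, one has to count them.

The general point is that preserved performance sets no reliable limit on underlying damage.

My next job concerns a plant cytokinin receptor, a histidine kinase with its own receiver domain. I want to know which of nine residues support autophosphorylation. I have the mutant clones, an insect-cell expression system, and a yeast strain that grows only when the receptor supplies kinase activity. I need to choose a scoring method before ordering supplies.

Yeast growth would be my version of the ear's sounds, and kinase activity my version of the surviving cells. That is a shared pattern, with no claim to a shared mechanism. Still, I suspect that a feeble receptor could support ordinary colonies, and I would dismiss a residue that matters.

Counting won't transfer literally, because a blot counts receptor molecules whether they work well or badly. I need their rate. Before calling any residue unimportant, I will purify its variant and measure labelling with [γ-32P]ATP. I will replace the receiver aspartate with alanine in every construct, including the reference, so phosphate cannot move onward. Then I will compare background-corrected slopes per protein in the reference's linear range, in at least three runs, with a phosphoacceptor histidine mutant as the negative control.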